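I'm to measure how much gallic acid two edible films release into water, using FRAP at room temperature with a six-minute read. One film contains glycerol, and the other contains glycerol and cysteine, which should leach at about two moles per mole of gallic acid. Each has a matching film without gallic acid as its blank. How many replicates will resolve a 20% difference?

Before estimating variance, I should ask what those blanks assume. Each measures the background without the analyte, so subtracting it works only if the two contribute independently. When ingredients react together during detection, some signal exists only in their mixture, and neither blanking nor averaging removes it.

My second film releases a thiol alongside a phenol. Its blank will look reassuringly pale, yet a twofold excess of thiol roughly doubles gallic acid's FRAP signal. Two films with identical release could appear very different, and more replicates would only make me surer of it.

Could I correct on paper? The thiol may recycle oxidised phenol, but that is unproven, and allowing one or two extra electrons per thiol tends to fall short. With caffeic acid, the same proportion of cysteine can give nearly five times the summed readings.

So the bias has to go first. I want only the phenol, which means adding mercury(II) acetate before the FRAP reagent, at about 2.5 moles per mole of thiol. Since cysteine release is only estimated, I'll try several doses and take the plateau where the solution stays clear. Mercury is highly toxic, so everything goes to hazardous waste. The blank should be unchanged, and a masked standard mixture should match gallic acid alone within about 10%. Once both checks pass, I'll calculate the replicate number from the scatter among masked samples from separate films.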